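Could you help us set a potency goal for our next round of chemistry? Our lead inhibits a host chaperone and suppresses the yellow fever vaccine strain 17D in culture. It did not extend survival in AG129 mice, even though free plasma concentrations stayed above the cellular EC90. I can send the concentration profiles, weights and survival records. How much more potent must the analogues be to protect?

What stands out is that you tested a host-targeted compound in mice lacking type I and II interferon receptors. Chaperone inhibition may sound independent of interferon, yet its antiviral effect could need it. In that case, even a far stronger analogue might fail, and these data cannot supply a potency goal.

Pause the synthesis and grow macrophages from AG129 and wild-type bone marrow. Run the same infection and nontoxic dilution series in both, with vehicle controls, reading viral RNA and plaque titer. Make sure the untreated wild-type cultures are productively infected. At each concentration, take log10(vehicle titer / treated titer) within strain, and test whether treatment interacts with genotype.

Should both strains respond, take the mouse failure seriously and examine potency and tissue distribution. Should neither respond, investigate cell specificity. Should only wild-type cells respond, treat the lead as unresolved and rank analogues in interferon-competent primary human cells.

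This explanation has only modest support so far. Check it by blocking the receptors in wild-type cultures, which also separates interferon effects from strain background.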